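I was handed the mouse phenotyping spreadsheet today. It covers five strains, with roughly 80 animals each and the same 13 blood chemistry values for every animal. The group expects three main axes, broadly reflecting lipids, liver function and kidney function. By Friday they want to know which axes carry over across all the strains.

My first impulse is five PCAs and a .95 congruence threshold. But what would I do with .89? Separate noise and imperfect rotation could easily produce that from identical axes. I need to know what making them identical costs.

I'll z-score within strains and write Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, giving each strain s columns of its own in Bᵢ and keeping 3−s in the common C. Pooled PCA will seed C, and strain residuals will seed Bᵢ. Each cycle takes the SVD Xᵢ[C, Bᵢ] = UDVᵀ, sets Fᵢ = √nᵢ·UVᵀ for nᵢ mice, and re-estimates loadings by regression on the matching scores, using all mice for C and one strain for Bᵢ.

I'll run s = 0 to 3 to convergence from several starts. With only three components, I want the smallest interpretable s after which explained variance hardly rises. C, rotated on its own, is then my answer.

Two things bother me. Common and specific scores cannot correlate in this model, and I have no assurance about just five groups. I'll simulate known structures, including one with nothing shared, before trusting it.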